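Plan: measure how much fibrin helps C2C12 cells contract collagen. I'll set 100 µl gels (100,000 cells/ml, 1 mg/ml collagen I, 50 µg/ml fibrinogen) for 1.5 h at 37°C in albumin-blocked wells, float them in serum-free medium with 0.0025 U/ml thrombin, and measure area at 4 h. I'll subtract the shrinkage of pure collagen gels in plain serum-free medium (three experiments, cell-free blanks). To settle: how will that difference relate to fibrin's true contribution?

The two arms differ in both fibrinogen and thrombin, so the subtraction credits fibrin with anything thrombin does independently. Myoblasts can respond to thrombin through protease-activated receptors, raising Rho activity and contractility. To distort the answer, that response would have to produce a sizeable fraction of the extra shrinkage.

The dose argues against this. At a typical specific activity, 0.0025 U/ml is roughly 25 pM, some 40 to 400 times below the 0.1 to 1 U/ml commonly used to drive strong contraction. Some receptor cleavage is possible over four hours, but slow cleavage alongside continuing desensitisation should give a weak stimulus. In addition, C2C12 cells essentially lack collagen-binding β1 integrins, and there is no serum to supply bridging proteins. Extra tension would therefore be poorly transmitted to pure collagen. Any shrinkage that relies on fibrin for grip is still fibrin-dependent under these conditions.

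The opposite concern is that so little thrombin might form too little fibrin. However, thrombin acts catalytically, and there is only about 150 nM fibrinogen to convert. Rough enzyme kinetics give a conversion time of the order of an hour, with further delay for diffusion into the gel. This should cause a lag rather than a failure, so the result describes the effect at four hours and not necessarily the final plateau. Cell-free blanks cover any passive shrinkage.

The difference should therefore approximate fibrin's true contribution at four hours, with any overestimate from thrombin being small. Pure collagen gels should shrink little, and fibrin-containing gels clearly more. A pure collagen arm with the same thrombin would confirm this cheaply and is expected to match the plain-medium control.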